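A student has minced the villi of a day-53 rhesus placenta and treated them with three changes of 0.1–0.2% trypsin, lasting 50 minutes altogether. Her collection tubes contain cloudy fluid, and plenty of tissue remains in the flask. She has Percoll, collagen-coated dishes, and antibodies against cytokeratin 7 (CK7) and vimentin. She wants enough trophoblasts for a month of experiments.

**1. What is usually done now, and what is wrong with it?** People stop to avoid stroma, but the best trophoblasts may still be in the tissue.

**2. What should she collect?** She should run five more agitated 30-minute digests in 0.2% trypsin at 37 °C and pool only those for Percoll. They should give more numerous, purer cells.

**3. How can she confirm this, given the limited evidence?** She should culture both pools for 24 hours and score CK7-positive, vimentin-negative cells, aiming for at least 90%. CK7 alone hides the double-positive cells common in early digests.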